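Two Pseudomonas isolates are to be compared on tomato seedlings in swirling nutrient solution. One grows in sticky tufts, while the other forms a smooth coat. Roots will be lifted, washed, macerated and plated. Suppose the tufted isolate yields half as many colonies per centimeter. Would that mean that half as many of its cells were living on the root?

With full dispersal, washed count = original load × fraction retained. Halving either factor gives that result. Aggregating Bacillus thuringiensis on Arabidopsis can lose most of its biofilm during handling, which makes retention a risk to check here.

Since original load = retained cells + shed cells, measure both. Rinse gently and identically, pooling fallen tufts with the rinse. Disperse and plate roots and rinse, confirming dispersal microscopically. Subtract carried-over free cells, estimated as culture CFU/ml × carried volume. If the tufted isolate loses a much larger share and restoring it changes the order, try ranking on the sum.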